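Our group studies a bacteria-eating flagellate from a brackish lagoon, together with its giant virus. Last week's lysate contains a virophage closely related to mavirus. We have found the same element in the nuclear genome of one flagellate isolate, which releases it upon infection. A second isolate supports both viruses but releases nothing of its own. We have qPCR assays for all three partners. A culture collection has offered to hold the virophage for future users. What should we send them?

Most people would filter the lysate and send aliquots on dry ice. With mavirus-like virophages of Cafeteria, however, freezing reportedly destroys infectivity, so the collection could end up with qPCR-positive tubes that start no infections. Your first isolate may also be unreliable, because natural carriers can release shifting mixtures. I would make and send frozen carrier clones of the second isolate.

The freezing evidence is thin and your virophage may be hardier, so compare growth from thawed and chilled portions. Meanwhile, begin with these Cafeteria conditions and adjust as needed.

While the refrigerated lysate is less than two weeks old, put it through two 0.22 µm filtrations and check that your giant virus is gone. Add the virophage alone to the second isolate at several doses. Give it a week to integrate, subculturing 1 ml into 20 ml every second day.

Next, run polymerase B qPCR on washed cells, as integrase can pick up defunct elements. Use standard curves for this target and a host gene to find a culture with 0.1–0.3 copies per genome. Fill several plates at 0.3 cells per 200 µl well, wait a week, and identify the handful of carriers. Cryopreserve these and the unmodified isolate by a method tested on your flagellate. Supply the giant virus chilled, with instructions to renew it every few months.

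Tell users to infect a thawed, expanded clone at around 7 × 10⁵ cells/ml with giant virus at a multiplicity of 0.01–0.1. After 90% or more die, they should filter twice and count DNase-resistant genomes, which may exaggerate infectivity five- to tenfold. The yield will probably need one amplification in unmodified cells, with helper at 0.1 and virophage at 0.01 or below to limit helper inhibition. That harvest should be filtered twice, refrigerated, and used within two weeks.

Before shipping, follow those instructions yourself in replicate, with helper-infected unmodified cells as the negative control. Establish helper dependence and sequence the product. Ask the curator to repeat this periodically, as survival over years is unproven.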